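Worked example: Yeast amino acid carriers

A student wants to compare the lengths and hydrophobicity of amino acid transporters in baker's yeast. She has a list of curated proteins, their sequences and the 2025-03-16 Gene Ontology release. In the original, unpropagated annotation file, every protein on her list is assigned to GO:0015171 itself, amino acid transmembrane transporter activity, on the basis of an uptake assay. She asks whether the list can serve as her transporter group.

Establish first how each protein earned its label. Here each was assigned straight to the term of interest, whose definition requires amino acids to cross a membrane. That matches the student's class, so she can use the list as it stands.

More work is needed when membership is inherited from descendant terms. An is_a link may be incorrect, and evidence codes say nothing about such links. The release she holds, for instance, treats glutamate-gated ion channels (GO:0004970) as a kind of amino acid transporter, even though their cargo is inorganic ions. Someone collecting proteins through descendants would have to read the contributing definitions and discard that branch beforehand. None of her labels depends on a link between terms, which leaves nothing to prune.

She proceeds in the ordinary way. She removes duplicate accessions, notes the annotation date, and calculates each sequence's length and mean hydropathy, the sum of its residue hydropathy values divided by its length. She then plots both distributions and describes the group as experimentally supported amino acid transporters.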